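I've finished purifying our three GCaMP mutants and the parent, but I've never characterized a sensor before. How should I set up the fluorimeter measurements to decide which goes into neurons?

I'd measure dynamic range, calcium affinity and off-rate, with the parent alongside every time.

Use about 0.5 to 1 µM protein in 30 mM MOPS, 100 mM KCl, pH 7.2. Prepare one solution with 10 mM EGTA and another with 10 mM CaEGTA at identical protein concentrations. A calibration kit is easiest. Mixing these gives roughly 11 points from zero to 39 µM free calcium. Hold pH and temperature constant, since both affect EGTA's affinity.

Kits usually omit magnesium, so add MgCl2 to about 1 mM free throughout to mimic cytosol, recalculating both free ions with MaxChelator. Magnesium can weaken apparent calcium affinity and brighten the calcium-free sensor, shrinking its range by different amounts in different mutants. To see whether yours are affected, also measure both endpoints without it, but rank with it present.

Excite at 485 nm and scan 500 to 600 nm with slits of 5 nm or less. Set the gain on the brightest saturated sample, leave it fixed, and subtract buffer blanks, because small baseline errors distort the fold change. Run triplicates, calculate (Fmax − Fmin)/Fmin, and fit a Hill curve for Kd and cooperativity.

For brightness comparisons, measure mature chromophore concentration in 0.1 M NaOH, using 44,000 per molar per centimeter at 447 nm. For off-rates, mix calcium-loaded sensor with excess EGTA by stopped-flow, ideally at 37°C. Without that instrument, compare decay times in neurons.

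For detecting single spikes, favor a large response between 50 and 200 nM calcium and a Kd around 100 to 300 nM, though it may read higher with magnesium. For following rapid firing, favor faster decay. Take the best two and the parent into neurons, since rankings often change.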